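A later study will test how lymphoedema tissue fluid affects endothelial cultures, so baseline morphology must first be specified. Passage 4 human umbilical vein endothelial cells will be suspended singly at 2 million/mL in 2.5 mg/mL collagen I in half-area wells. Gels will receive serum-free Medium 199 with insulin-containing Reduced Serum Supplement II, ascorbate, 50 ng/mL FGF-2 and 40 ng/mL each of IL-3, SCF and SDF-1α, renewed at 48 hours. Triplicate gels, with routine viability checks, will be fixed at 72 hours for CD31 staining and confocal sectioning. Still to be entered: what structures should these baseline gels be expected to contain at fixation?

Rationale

The expected morphology depends first on how the cells meet the matrix. Endothelial cells plated on basement membrane extract align into cords overnight, and cells on coated beads sprout outwards, but neither picture applies to single cells embedded in collagen I. These cells form intracellular vacuoles, merge them into lumens and cut tunnels through which they join their neighbours. Collagen at 2.5 mg/mL permits that remodelling, and 2 million cells/mL places neighbours roughly 80 µm apart, close enough to connect within three days.

The absence of serum, VEGF and phorbol ester might suggest that the cells will stay rounded or die, as they commonly do in poorly supplemented collagen. This medium, however, supplies an alternative set of signals. IL-3, SCF and SDF-1α act together with FGF-2 and insulin to support both survival and tube formation under serum-free conditions. All five are present at workable concentrations and are renewed at 48 hours, and passage 4 cells should remain responsive. VEGF pretreatment could strengthen the response, but is not required for it.

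The lack of pericytes bears mainly on maturity. Mural cells keep tubes narrow and promote basement membrane assembly, while endothelial cells open lumens by themselves. Relatively broad, uneven tubes are thus a normal baseline here. Regression and gel contraction become greater risks in prolonged culture, but 72 hours is short, and serum-free medium provides little plasminogen to drive collagen breakdown. Confocal sections of CD31-stained gels should readily distinguish open lumens from solid cords.

The entry should read that baseline gels are expected to contain branching, partly interconnected, multicellular CD31-positive tubes with open lumens, distributed through the depth of the collagen. Calibre will vary, basement membrane will be sparse, and some isolated vacuolated cells and a minority of dead cells are likely to remain. Confidence is high for lumen-bearing networks and more moderate for their degree of connection, which varies with the donor lot. The culture conditions need no amendment.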